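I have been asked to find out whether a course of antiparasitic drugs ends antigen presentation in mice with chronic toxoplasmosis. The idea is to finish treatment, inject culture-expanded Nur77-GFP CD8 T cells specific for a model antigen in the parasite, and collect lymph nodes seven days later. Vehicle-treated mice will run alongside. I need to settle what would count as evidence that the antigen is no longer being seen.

First, I must load the cells with a division dye and make the fully diluted fraction my endpoint. GFP could make a useless drug look successful. In one chronic mouse Toxoplasma model, at least, expanded donors in nodes have similar day-seven GFP with and without antigen, although full dilution differs about fivefold. Baseline GFP after treatment could therefore mean nothing.

Next I need the background. I'll infect time-matched mice with the antigen-free parental strain and give them drug or vehicle too, making four groups. Inguinal nodes can't replace those mice, since donors there are about as diluted as in the brain-draining nodes in that model.

For each node type and treatment, I'll take the fully diluted percentage with antigen and subtract the parental percentage. The vehicle pair must show a clear gap, or my assay hasn't worked. If the gap survives treatment, the cells still found antigen somewhere in the host. If it closes, I can report no detectable recognition, which is a narrower claim than parasite clearance.

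I'm ordering CellTrace Violet and booking all four groups.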